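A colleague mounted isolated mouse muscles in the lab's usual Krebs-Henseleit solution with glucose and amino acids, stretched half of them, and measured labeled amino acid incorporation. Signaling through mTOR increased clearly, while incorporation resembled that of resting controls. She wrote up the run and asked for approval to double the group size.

More mice are premature, because this buffer can mask the whole synthesis response while leaving mTOR activation intact. Her blots therefore give no assurance that the bath supports increased translation. She should run a pilot in high-glucose DMEM (25 mM glucose), using it from preincubation through labeling, and measure both endpoints there. Once incorporation itself rises, its effect size and variance can set the group size. Support for this choice comes from one laboratory and covers only the extensor digitorum longus, which makes her own pilot essential.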